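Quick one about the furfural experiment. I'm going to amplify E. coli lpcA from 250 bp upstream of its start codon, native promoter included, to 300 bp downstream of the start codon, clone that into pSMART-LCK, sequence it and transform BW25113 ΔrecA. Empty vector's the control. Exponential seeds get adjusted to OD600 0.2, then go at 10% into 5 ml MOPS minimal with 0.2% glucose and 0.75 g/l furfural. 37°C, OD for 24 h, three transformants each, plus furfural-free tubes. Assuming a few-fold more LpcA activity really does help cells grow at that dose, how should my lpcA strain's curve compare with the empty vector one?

I'll first think about what this kind of cloning relies on. Expressing a gene from its native promoter on a low-copy plasmid normally uses a fragment containing the promoter, ribosome-binding site and whole coding sequence. Extra copies then give extra enzyme. Does this fragment have all three?

The 250 bp upstream should supply the first two. But LpcA, also called GmhA, is a sedoheptulose-7-phosphate isomerase of 192 amino acids, requiring about 580 bp. Stopping 300 bp after the start codon keeps only 100 codons, with no native stop. That removes nearly half of a compact, single-domain enzyme, including active-site residues, so I wouldn't expect any activity. Sequencing would simply confirm the truncated design, and the chromosomal copy would supply normal LpcA in both strains.

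Could the extra DNA or its transcription improve growth anyway? It would have to titrate a regulator or provoke a protective response, which seems unlikely for 550 bp on a low-copy vector. A slight burden from the truncated protein is at least as plausible.

As designed, I expect your lpcA curve to essentially overlap the empty-vector curve, with or without furfural, even if more LpcA really helps. I'd move the reverse primer beyond the stop codon. If you meant 300 bp downstream of the stop, the insert should be about 1.1 kb. With that construct, your assumption predicts earlier or faster growth in 0.75 g/l furfural, with little difference in the furfural-free tubes.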